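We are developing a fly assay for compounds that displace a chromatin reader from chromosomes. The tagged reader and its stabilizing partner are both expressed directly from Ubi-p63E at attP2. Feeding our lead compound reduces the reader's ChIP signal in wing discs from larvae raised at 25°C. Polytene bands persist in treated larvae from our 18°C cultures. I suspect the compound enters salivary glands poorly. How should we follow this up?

Before studying uptake, repeat both assays at 25°C, using treated and vehicle-fed larvae with the same transgene copy number. This is the most informative experiment, because your cool larvae may contain more reader, which could leave visible bands despite partial inhibition.

It is natural to regard Ubi-p63E as steady, or to expect lower expression in the cold by analogy with GAL4/UAS. However, its products can be more abundant at 18°C. The basis is slim, being restricted to females co-expressing MSL1 and MSL2 at 86Fb, with no established fold change. Your proteins and landing site differ, so check them as follows.

1. Set up untreated cultures of your line at 18°C and 25°C. Collect glands and discs separately, matching the sex and developmental stage used in your assays.
2. Immunoblot for reader and partner, using antibodies that also detect the native proteins in wild-type controls. This reveals any overexpression already present at 25°C. Because the partner shares the promoter, it may reinforce an increase in the reader.
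3. Calibrate with twofold serial dilutions. For each tissue, compute R = (reader/loading control at 18°C) / (reader/loading control at 25°C), and do the same for the partner.
4. Obtain log R from several independent rearings and calculate its confidence interval. A lower limit above zero supports greater abundance in the cold.
5. If knowing the cause would help you redesign the line, quantify transgene RNA, examine an unrelated Ubi-p63E reporter at attP2, and blot larvae lacking the partner transgene.

If the bands disappear with treatment at 25°C, the original mismatch depended on rearing conditions, and R tells you whether extra reader is a plausible reason. A value close to one argues against it. If glands still resist when both tissues come from the same temperature, an uptake experiment becomes worthwhile.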